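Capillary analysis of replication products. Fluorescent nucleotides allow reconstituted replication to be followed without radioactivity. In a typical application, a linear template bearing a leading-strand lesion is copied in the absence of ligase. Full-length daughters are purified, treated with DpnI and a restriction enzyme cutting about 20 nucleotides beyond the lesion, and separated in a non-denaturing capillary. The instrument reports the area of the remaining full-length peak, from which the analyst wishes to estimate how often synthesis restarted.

Peak area alone overstates restart, because lagging-strand daughters may also withstand this digest. Like restarted molecules, they are duplex farther along, so a remote cut cannot distinguish them. Instead, distribute three enzyme sites between about 20 and 85 nucleotides, a span that re-priming gaps can exceed. Digest progressively outward, recover the resistant full-length material, and size its strands under denaturing conditions. Stop widening once Okazaki fragments disappear and stalled and restart strands remain. This calibration is necessary because the distances come from qualitative yeast work. Shorter gaps go uncounted.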